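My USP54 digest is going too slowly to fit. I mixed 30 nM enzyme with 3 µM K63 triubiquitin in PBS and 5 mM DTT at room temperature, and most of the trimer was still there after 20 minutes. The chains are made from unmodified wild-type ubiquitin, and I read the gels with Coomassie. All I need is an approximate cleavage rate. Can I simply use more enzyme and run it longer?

Yes, go ahead. Adding enzyme is misleading when chains carry FlAsH, because that dye impairs USP54 and the extra enzyme covers up the interference. Your chains are unmodified and meet a stain only after the reaction has ended, so there is no label to interfere. You are also using about a tenth of the usual starting enzyme concentration, which makes slow digestion unsurprising.

1. Bring USP54 up to 300 nM. Keep the substrate at 3 µM, and leave the buffer and temperature as they are, using fresh DTT.
2. Save a sample of starting material, and incubate one tube without enzyme to confirm that the trimer is stable by itself.
3. Withdraw equal volumes at 1, 2, 5, 10, 20, 40 and 60 minutes, stopping each immediately in gel sample buffer.
4. Load the series on a 4–12% Bis-Tris gel, stain with Coomassie, and take an image in which no band is saturated.
5. Subtract the background from each trimer band and divide by the starting intensity to get the fraction left.
6. Check that the points cover both low conversion and a substantial decline. If most of the substrate has gone by the first sample, reduce the enzyme. If little has gone by the last, increase it or extend the incubation.
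7. Fit those fractions to exp(−k_obs·t). Quote the result as an apparent rate, together with the concentrations, buffer and temperature.

A persistent diubiquitin band is normal, since USP54 handles the dimer more slowly than the trimer. Base the fit on trimer loss, and do not wait for everything to become monomer. This gel cannot tell you which bond was cut, because either cut yields products of the same sizes, but your present chains are sufficient for a rough rate.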